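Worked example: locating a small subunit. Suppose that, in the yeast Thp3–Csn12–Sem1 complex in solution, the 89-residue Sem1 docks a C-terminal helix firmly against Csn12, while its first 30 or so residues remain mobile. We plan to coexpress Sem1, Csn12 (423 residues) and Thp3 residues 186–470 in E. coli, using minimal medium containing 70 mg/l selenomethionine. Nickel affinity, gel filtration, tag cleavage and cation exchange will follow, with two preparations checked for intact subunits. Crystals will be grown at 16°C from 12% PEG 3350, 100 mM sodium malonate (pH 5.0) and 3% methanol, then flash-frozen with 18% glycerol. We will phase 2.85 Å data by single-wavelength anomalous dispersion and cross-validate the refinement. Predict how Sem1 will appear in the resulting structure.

The complex contains about 800 residues, or roughly 90 kDa, with Sem1 contributing a ninth. One possible limit is the selenium supply. Selenomethionine at 70 mg/l is about 0.36 mM, against a rough demand of 0.15 mM for a gram of dry cells per litre, so it should suffice. Typical composition gives around 15 sites and an anomalous signal of roughly 4%, adequate with good 2.85 Å data. Those phases cover the whole complex, so Sem1 needs no ordered selenium of its own.

Loss of Sem1 during purification or at pH 5.0 is also unlikely. It is coexpressed, firmly bound and checked for integrity, and crystallization concentrations of tens of micromolar or more should far exceed a tight dissociation constant.

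Freezing will trap the mobile N-terminus in many different conformations whose density averages away. A lattice contact could order a few residues, but is unlikely to fix thirty.

Sem1 should therefore appear as a partial, largely extended chain, with a clear C-terminal helix packed against Csn12. Roughly its first 30 residues will lack interpretable density despite being present in the crystal. At most about 60 residues will be modelled, and fewer if connecting loops are also flexible.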